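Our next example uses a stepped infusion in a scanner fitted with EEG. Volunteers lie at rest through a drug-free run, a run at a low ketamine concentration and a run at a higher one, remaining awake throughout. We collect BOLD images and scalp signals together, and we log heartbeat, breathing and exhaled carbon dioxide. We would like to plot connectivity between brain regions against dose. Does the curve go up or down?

You could get either slope from the same images. As the dose rises, physiology and movement can change, adding patterned artefacts that make regions look coupled. Regress out your recordings or tissue signals and you may see mostly increases. Remove noise with spatial independent component analysis, called ICA, and you may see mostly decreases. Careful monitoring is therefore not enough.

Start by plotting physiology and motion at each dose, since small disturbances may need only light cleaning. Then run ICA on every run. Let a classifier such as FIX propose the noise, and look at the maps, time courses and spectra yourself at every dose.

Now fit a single regression with those noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. You still need the recordings because ICA overlooks global noise. High-pass both data and regressors at 0.01 Hz. Do it again three times, with just physiology, just white matter and cerebrospinal fluid, and just ICA, always leaving motion in.

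You might object that ICA spends dozens of degrees of freedom. So spend them on nonsense and see what happens. Randomise the Fourier phases of each ICA and physiological regressor until its absolute correlation with the original falls below 0.1, and put these into the tissue model. If you recover the ICA answer, suspect nonspecific signal loss. If you still get increases, regressor count is not the explanation.

For each pipeline and dose, test atanh(r_dose) − atanh(r_baseline) across people with false discovery rate correction. Count increases, decreases and overlap, and check against network dual regression. Call agreements robust and everything else pipeline-dependent.

With substantial or unknown drug noise, put ICA first and show the rest. That is a judgement on limited evidence, and ICA can take neural signal with it. Your EEG may not arbitrate, because its changes need not track BOLD. Label your curve as BOLD connectivity and name the clean-up.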